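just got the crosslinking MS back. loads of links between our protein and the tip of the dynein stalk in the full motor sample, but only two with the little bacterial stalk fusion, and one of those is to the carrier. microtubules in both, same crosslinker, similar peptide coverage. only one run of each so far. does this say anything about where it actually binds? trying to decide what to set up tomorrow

It points tentatively to the stalk tip, though crosslinks could just reflect neighbors on the microtubule. My first suspect is a fusion stuck in the weak-binding coiled-coil register, leaving it off the track or in the wrong shape. Alternatively, binding needs another motor contact.

Tomorrow, I'd do these:

1. Pellet the fusion and motor with microtubules under your crosslinking conditions, omitting crosslinker. Check boundaries too: in yeast seryl-tRNA synthetase fusions, Dyn1 3015 to 3309 gives the weak register. If yours is yeast and binds poorly, graft 3097 to 3220 onto the synthetase's coiled coil, or lock 3019 to 3309 (85:82) with a K3077C/A3250C disulfide in non-reducing buffer.
2. Run pull-downs without microtubules against fusion, carrier alone, and motor with either no nucleotide or 1 mM ATP-vanadate. Binding mainly to nucleotide-free motor supports a direct, state-dependent contact.

Treat the two fusion links as background for now, and repeat the MS once you have a fusion that binds microtubules well.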